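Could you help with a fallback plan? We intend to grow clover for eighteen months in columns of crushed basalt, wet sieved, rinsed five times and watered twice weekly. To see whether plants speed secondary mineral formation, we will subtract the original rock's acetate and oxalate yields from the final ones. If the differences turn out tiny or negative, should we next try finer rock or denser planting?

I would first question the starting value, because it comes from material that has already had a drastic treatment. When preparing a control produces the same readout as the process under study, the process seems to vanish. Mouse geneticists meet this when DNA inserted to allow a gene's later deletion disables the gene by itself, leaving deletion nothing to show.

Your drastic treatment is crushing. It probably creates surfaces and fines that both reagents attack easily, and watering gradually consumes them. Their loss would offset whatever the clover adds, and you could wrongly decide that nothing had formed. Finer grinding might make matters worse.

Fresh basalt can give larger extracts than basalt weathered for well over a year, and sieving and rinsing do not prevent it. Your difference would be a net change in extractability, which cannot measure secondary minerals. Add replicated clover-free columns now, leach them equally for all eighteen months, and extract them alongside the planted ones. Show initial and final acetate-extractable and oxalate-extractable amounts, and use planted minus unplanted for the clover's relative effect.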